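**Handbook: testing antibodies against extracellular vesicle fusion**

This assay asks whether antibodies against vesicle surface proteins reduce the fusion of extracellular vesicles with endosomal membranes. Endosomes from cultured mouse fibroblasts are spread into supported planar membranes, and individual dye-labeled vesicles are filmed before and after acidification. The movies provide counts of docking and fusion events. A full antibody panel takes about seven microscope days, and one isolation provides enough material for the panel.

1. **Reserve space at 4 °C before harvesting, and tell the preparer that the endosomes must stay unfrozen.** This matters most. Endosomes put away at −80 °C can later form faulty membranes with normal docking and no fusion. Their lipids and receptors may survive, but they must also assemble into a working bilayer. No later control will recover a spoiled batch.

2. **Fit the panel into fourteen days.** Form membranes from the chilled stock when needed, since neither longer storage nor storage of finished membranes is validated. Daily isolations are unnecessary, but longer projects and biological replicates need new ones.

3. **Characterize the fresh preparation.** Confirm a smooth membrane and calculate efficiency = fused vesicles / docked vesicles. This baseline lets you recognize deterioration.

4. **Repeat both checks each session with a buffer-only control.** Binding alone proves little. If vesicles dock but control fusion disappears, examine the membrane and ask whether the tube froze before blaming the vesicles or the acid buffer.

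5. **Use controls from the same day and isolation.** Calculate inhibition = 1 − (test antibody efficiency / isotype control efficiency). Refrigerated material may lose around a quarter of its fusion capacity in two weeks, so an inert antibody could look about 25% inhibitory against the fresh baseline. Never apply that figure as a correction.

6. **Set counts from the current control.** Divide the number of fusion events you need by the control efficiency. A drop of one-quarter means scoring about one-third more docked vesicles. Do not assume a steady decline, and replace stock that loses much more.

7. **Verify these limits in our system.** The supporting evidence is narrow and concerns Lassa pseudovirions, so extracellular vesicles and fibroblast endosomes may differ. If freezing becomes unavoidable, first freeze a small portion, perhaps with cryoprotectant, and compare its membrane appearance and fusion with unfrozen material from the same isolation.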